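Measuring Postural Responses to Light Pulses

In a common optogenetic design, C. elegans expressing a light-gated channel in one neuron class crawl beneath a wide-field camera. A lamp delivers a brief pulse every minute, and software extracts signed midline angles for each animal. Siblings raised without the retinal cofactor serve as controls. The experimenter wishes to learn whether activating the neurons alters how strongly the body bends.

Undulation and turning tend to trade off, so summed absolute angles can stay level through a real response. Signed averages and phase tests may also overlook it. Measure the two separately. Obtain the first two principal components of wild-type posture, e₁ and e₂, and reconstruct each angle vector θ as u = (θ·e₁)e₁ + (θ·e₂)e₂. Undulation amplitude is Σ|uᵢ|, and turning amplitude is Σ|θᵢ − uᵢ|. Average each around pulse onset during forward crawling, using identical components for controls. Examine both curves before concluding that stimulation leaves bending unchanged.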